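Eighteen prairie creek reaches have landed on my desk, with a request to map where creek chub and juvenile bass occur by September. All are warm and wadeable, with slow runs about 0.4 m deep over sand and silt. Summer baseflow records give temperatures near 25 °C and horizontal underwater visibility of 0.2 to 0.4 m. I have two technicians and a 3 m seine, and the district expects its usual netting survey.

Is there any reason to change gear? Chub and bass swim in the open, and a small seine can miss them in reaches where a snorkeler would find them. That matters when visibility is above about 1 m, even if the water looks somewhat hazy. These creeks offer 0.4 m at best, and that is at baseflow, so waiting won't help. An observer could hardly get close enough to identify a fish. Capture is the right approach, and I'll seine as the district expects.

I'll mark reaches of 100 to 200 m, haul through all the wadeable habitat with consistent effort, and visit each at least twice. Clarity, depth, velocity and temperature go on every sheet. The repeat visits will let me fit an occupancy model and estimate per-visit detection, p, for each species. The chance of missing an occupied reach in k independent visits is (1 − p)^k, and if that remains high after two rounds, I'll add more. I can book the technicians now.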